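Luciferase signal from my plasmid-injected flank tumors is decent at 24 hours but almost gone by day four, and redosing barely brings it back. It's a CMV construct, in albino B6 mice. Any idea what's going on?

The first drop is typical of CMV plasmids in tumors. The promoter shuts down within days, helped by interferons and TNF induced by the DNA, while dividing or dying cells lose the plasmid. That same inflammation probably blunts an early second dose. If you're redosing after about seven to ten days, T cells against luciferase could also be clearing transfected cells. Larger, necrotic tumors also take up both DNA and luciferin poorly.

First, give fresh luciferin at 150 mg/kg and image serially for 30 minutes, since the peak shifts as tumors grow. Then dose previously treated and untreated tumors of matched size side by side. If both are dim, suspect delivery or the DNA stock. If only the pretreated ones are dim, it's a response to the first dose, and a luciferase ELISpot will show whether T cells are involved.

For the next attempt, I'd use an EF1α or ubiquitin C promoter in a CpG-depleted backbone or minicircle, prepared endotoxin-free. Inject 25 to 50 µg slowly in 30 to 50 µl into the viable rim, electroporate if you can, and image on days 1, 2, 4 and 7. Expect a slower decline, though growth will still dilute the signal. If T cells are responsible, use Rag1 knockouts for the delivery work.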